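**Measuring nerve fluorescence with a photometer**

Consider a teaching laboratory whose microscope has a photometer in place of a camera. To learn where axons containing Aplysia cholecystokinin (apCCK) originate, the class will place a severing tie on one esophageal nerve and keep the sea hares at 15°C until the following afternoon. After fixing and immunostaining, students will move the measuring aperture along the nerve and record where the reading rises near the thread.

The exercise needs a three-day interval and a reference reading from the opposite, intact nerve. Whatever detector is used, the change in this tissue is a decline in apCCK staining on the ganglion side, with no detectable rise on the gut side. Working experience indicates that one day yields no change and two days yield mixed results.

Keeping aperture, illumination and gain constant, average several readings from each side of the thread and divide by the intact nerve's average. Interpret a drop confined to the ganglion side as evidence that most stained axons have peripheral cell bodies.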